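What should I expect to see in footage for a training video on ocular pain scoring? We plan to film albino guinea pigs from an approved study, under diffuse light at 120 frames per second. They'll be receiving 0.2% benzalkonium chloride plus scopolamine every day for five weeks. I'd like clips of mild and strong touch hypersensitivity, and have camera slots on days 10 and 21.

Best answer: Your two slots would give mild and strong examples only if the response grew steadily with exposure. When a condition is produced by repeated tissue damage, earlier needn't mean milder. It can mean a different state altogether.

That is the case with this regimen. On day 10, expect swollen corneas, epithelial defects, possibly ulcers, and hardly any blink to touch. The numbness probably comes from acute injury. Labeling those clips "mild" would teach viewers that a badly damaged eye is nearly normal.

Don't cancel the second session when you see this. Although dosing carries on, the swelling and ulcers mostly resolve by day 21, and the cornea becomes hypersensitive. Established animals blink at about 50 mm of filament, whereas controls need it shortened to 25–30 mm.

Film your hypersensitivity examples from day 21 onward, with induction still running and saline controls for comparison. Confirm healing at the slit lamp, and record spontaneous blinking before touching the eye. If you keep any day 10 footage, label it as the temporary numb phase, unsuitable for a pain baseline.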